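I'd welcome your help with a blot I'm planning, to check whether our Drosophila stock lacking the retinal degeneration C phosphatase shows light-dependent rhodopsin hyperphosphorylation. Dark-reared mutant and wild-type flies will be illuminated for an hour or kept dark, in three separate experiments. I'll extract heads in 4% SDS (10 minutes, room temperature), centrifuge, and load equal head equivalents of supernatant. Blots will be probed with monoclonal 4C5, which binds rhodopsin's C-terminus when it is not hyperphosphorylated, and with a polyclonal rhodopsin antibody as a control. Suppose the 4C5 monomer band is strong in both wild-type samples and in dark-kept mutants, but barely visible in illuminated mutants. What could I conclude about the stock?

The signal begins as rhodopsin in the photoreceptor membranes. Light converts it to metarhodopsin, whose C-terminus is phosphorylated, and without the RDGC phosphatase those phosphates should accumulate and block 4C5 binding. Rhodopsin could also be internalised and degraded, or lost as photoreceptors die. However, dark rearing protects these mutants, their strong dark signal shows that the protein was present, and one hour is short for destroying nearly all of it. Internalised but intact rhodopsin would still be in the head extract.

At extraction, rhodopsin could remain in the pellet or form multimers that run above the monomer or stay in the well. To explain a barely visible band, this would have to divert most of the protein, and only in illuminated mutants. That is unlikely in 4% SDS at room temperature, which solubilises membranes well, dissociates bound arrestin and avoids the heating that promotes rhodopsin aggregation. Some dimer may form, but near-complete conversion is not expected. Phosphates should survive because SDS inactivates phosphatases, and they should shift the monomer only slightly, with little effect on transfer.

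At detection, the polyclonal antibody distinguishes these fates, provided it recognises sites beyond the phosphorylated tail. Degradation, pelleting, multimer formation and poor transfer would all deplete the monomer seen by both antibodies, whereas epitope masking would selectively remove the 4C5 signal.

The likeliest result is therefore a retained polyclonal monomer band in illuminated mutants, giving a sharply reduced ratio of 4C5 to polyclonal signal. With that control in hand, the pattern supports the conclusion that the stock shows light-dependent rhodopsin hyperphosphorylation, as expected for loss of RDGC function. Only if the polyclonal monomer also faded comparably would loss or aggregation need pursuing. The blot establishes the phenotype, although it does not count the phosphates or identify their sites.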